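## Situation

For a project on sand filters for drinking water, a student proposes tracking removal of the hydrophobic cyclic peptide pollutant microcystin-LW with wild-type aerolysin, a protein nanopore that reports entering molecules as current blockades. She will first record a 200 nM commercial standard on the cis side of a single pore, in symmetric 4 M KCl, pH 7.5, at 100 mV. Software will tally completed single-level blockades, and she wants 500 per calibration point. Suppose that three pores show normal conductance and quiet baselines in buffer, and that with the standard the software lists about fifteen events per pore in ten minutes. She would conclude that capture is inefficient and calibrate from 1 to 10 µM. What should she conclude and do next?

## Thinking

Fifteen events in ten minutes is one every forty seconds, so 500 would take about five and a half hours. If those forty seconds are spent waiting for a molecule, her plan works, taking about an hour at 1 µM and seven minutes at 10 µM. But each cycle includes both waiting and occupancy, and the tally doesn't separate them.

Could the pores simply be bad? Three with normal conductance and quiet baselines make that unlikely, although those baselines tell us only what happens without peptide. Could events be too brief to register? That is possible, but a bulky ring of about a kilodalton is a tight fit for aerolysin, whose channel I know to be only around a nanometer across at its narrowest. Loss to the chamber walls is also possible, since 4 M KCl strengthens hydrophobic association. Yet the same effect could hold the peptide inside the pore, so I can't assume that supply is the slow step.

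Suppose, then, that capture takes two seconds and the peptide stays for thirty-eight. She gets exactly her fifteen events, from a pore that is occupied 95% of the time. Raising the concentration fiftyfold shortens the cycle from forty seconds to about thirty-eight, giving sixteen events and a flat calibration. Alternatively, fifteen quick events could be followed by one blockade that never ends. The software would omit that one, along with any that step between levels. Efficient capture with slow release could therefore produce the same list as poor capture.

I think prolonged occupancy is a serious possibility, though the counts cannot prove it. Fortunately, her existing recordings can distinguish these cases, because poor capture leaves the current at the open level nearly all the time.

She should draw no conclusion about capture yet and hold off on 1 to 10 µM. Her next step is to inspect the raw traces and divide all entries by the time actually spent open. If the pore is mostly blocked, she should stay at nanomolar concentrations and clear it with brief voltage reversals. Only a mostly open pore justifies going higher.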